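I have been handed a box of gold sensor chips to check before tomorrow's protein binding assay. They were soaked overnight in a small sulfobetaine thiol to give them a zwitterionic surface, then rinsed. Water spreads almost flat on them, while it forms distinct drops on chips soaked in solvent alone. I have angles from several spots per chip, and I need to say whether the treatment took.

Is there any reason to distrust such good wetting? There would be if these were hydrogel implants with zwitterionic chains polymerized from their surfaces. Without sacrificial initiator, those layers can reach micrometres, roughen the gel, and worsen fibrosis while wetting beautifully. I would then want roughness measurements and chains held to about ten units.

These chips, though, were treated with a small thiol. It binds to gold and stops at about one molecular layer. Nothing is polymerizing, so there is no chain growth to restrain and no way for it to build micrometre relief. A lower angle is just what a layer of exposed sulfobetaine groups should produce.

I will therefore do the ordinary check. I will average the angles for each chip, compare them with the solvent controls, and look for spots that suggest patchy coverage. Chips with uniformly low angles pass, and patchy ones get cleaned and treated again. Tomorrow's run will include our usual blank for nonspecific binding.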